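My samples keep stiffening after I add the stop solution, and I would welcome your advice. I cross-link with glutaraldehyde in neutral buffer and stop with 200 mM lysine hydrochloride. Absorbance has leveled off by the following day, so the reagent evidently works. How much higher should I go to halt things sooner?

You may need less. Lysine hydrochloride brings salt, which can slow the reaction without changing its endpoint. Compare 20, 50, 100, 150 and 200 mM in clear solutions at your working pH, including 50 mM plus 150 mM NaCl to test the salt effect. Follow absorbance at 437 nm over 30 minutes and divide by the high doses' common 24-hour value. Use whichever dose converts most by your deadline, then wash. An optimum near 50 mM is plausible but tentative, and color is indirect, so confirm with an aldehyde assay.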